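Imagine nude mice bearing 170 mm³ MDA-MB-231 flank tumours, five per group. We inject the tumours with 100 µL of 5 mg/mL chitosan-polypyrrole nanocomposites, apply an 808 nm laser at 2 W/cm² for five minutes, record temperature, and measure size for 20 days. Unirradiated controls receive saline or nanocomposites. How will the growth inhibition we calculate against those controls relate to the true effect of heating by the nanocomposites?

Let's put the two heat sources side by side, because our controls omit laser alone and anything it does will be credited to the nanocomposites. All these numbers are rough. A 170 mm³ tumour is about 7 mm across and intercepts about 0.75 W. Unpigmented tissue absorbs weakly at 808 nm, so we might capture 5 to 15% of that, or 0.04 to 0.1 W. Against heat loss of around 0.015 W per degree, we get a rise of about 3 to 7 °C. The tumour's heat capacity is around 0.7 J per degree, so it approaches that plateau within a few minutes.

Starting near 34 °C under anaesthesia, laser alone takes us to about 37 to 41 °C. For lasting damage in five minutes, we would need the mid to upper forties. Tissue absorption would have to be around twice our upper estimate, which is unlikely without a hot spot or a very bloody tumour.

Now we add 0.5 mg of nanocomposite, giving a few milligrams per millilitre of a strongly absorbing material. If it captures half or more of the light, we gain 25 °C or more and reach roughly 55 to 65 °C or beyond, where seconds suffice to kill cells. Some of our 100 µL may leak from so small a tumour, but absorption is probably near saturation, so moderate loss matters little. Uneven filling could leave a rim that regrows, though that would be a real limit of the treatment.

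We should therefore expect the calculated inhibition to be large and close to the true effect of nanocomposite heating, with at most a small overestimate from the laser itself. The unirradiated nanocomposite group accounts for the injection and material toxicity. A saline-plus-laser temperature trace staying below about 43 °C would confirm that the missing control matters little.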